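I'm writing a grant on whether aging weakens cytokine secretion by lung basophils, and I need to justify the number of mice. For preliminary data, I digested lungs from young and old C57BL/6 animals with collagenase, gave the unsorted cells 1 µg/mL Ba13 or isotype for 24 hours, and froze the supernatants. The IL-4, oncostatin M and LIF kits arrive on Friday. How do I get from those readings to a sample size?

Ordinarily you would put the pilot's variance into a power formula, but your pilot may contain only background secretion. Ba13 targets CD200R3, and at your dose it can fail to trigger these cytokines in lung digests whose basophils are perfectly responsive. Adding mice cannot repair that.

Not every laboratory finds the same thing, so check with fresh young lungs, placing Ba13 beside the FcεRIα antibody MAR-1. If only MAR-1 lifts IL-4 over isotype, set the frozen samples aside and repeat the pilot at both ages.

Keep animals separate, dispense one million cells per well, and add 1 µg/mL MAR-1 or its isotype. You can skip IL-3 and IgE pretreatment. Remove the medium after 3 hours, which limits spontaneous release and catches the LIF rise that a 24-hour collection misses. Record basophil counts too, so that fewer cells are not mistaken for weaker cells.

Subtract each mouse's isotype value and estimate the between-mouse standard deviation, s. For a smallest worthwhile difference d, you need roughly 16 × s² ÷ d² mice per group for 80% power at a two-sided 5% significance level.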